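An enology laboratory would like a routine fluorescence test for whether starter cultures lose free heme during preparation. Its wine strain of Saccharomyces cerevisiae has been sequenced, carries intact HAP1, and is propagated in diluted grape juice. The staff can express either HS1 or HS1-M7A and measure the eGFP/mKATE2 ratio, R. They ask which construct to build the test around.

Heme binding quenches eGFP but spares mKATE2, so the filled fraction is (R − R_empty)/(R_full − R_empty). Only sensor that is already filled can signal a loss. Functional Hap1 keeps free heme low in healthy cells, so the weaker-binding M7A will probably be almost vacant. Its well-known 20-50% loading reflects the damaged HAP1 of S288C. It follows that HS1, about 70% filled in Hap1-functional W303, is the better candidate. Those figures may not transfer to juice, so calibrate both sensors there with heme-depleted and permeabilized, hemin-saturated cells, and keep whichever has more room to fall relative to noise.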